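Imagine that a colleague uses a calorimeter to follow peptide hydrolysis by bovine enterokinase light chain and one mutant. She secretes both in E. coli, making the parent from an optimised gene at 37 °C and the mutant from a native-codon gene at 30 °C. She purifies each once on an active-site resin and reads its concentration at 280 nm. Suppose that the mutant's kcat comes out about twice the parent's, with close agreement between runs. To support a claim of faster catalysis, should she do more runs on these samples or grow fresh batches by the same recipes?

The usual approach is to make each protein however it expresses best and rely on purification to equalise quality, but binding a resin does not guarantee full activity after elution. Preparations of this enzyme with the same sequence can differ severalfold in apparent kcat when codon usage or expression temperature differs. Whether that reflects active fraction or batch variation and poor fitting is unresolved. A calorimeter offers no protection, because its maximum rate is still divided by total protein.

Fresh batches are the better choice, but the recipes must change. More runs would only refine the values for two particular samples, and repeating the old recipes would leave the mutation tied to its gene version and temperature. She should proceed as follows.

1. She should put the parent and mutant in one coding background, so that the genes differ only at the mutated codon.
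2. She should express both at one temperature, such as 30 °C, with the same host, induction and purification. These first two steps remove the confound.
3. She should make at least two independent preparations of each, because their spread is the yardstick for the twofold difference.
4. She should measure all preparations under the same assay conditions, with substrate concentrations well below and above Km, and fit v = Vmax[S]/(Km + [S]) separately for each.
5. If a titrant is available, she should divide Vmax by the concentration of active sites. That corrects kcat for inactive protein, though not for Km shifts or poor fits.
6. She should compare kcat/Km too, since it tends to move less between preparations. If kcat and Km merely rise in step, she should report their ratio.
7. She should repeat the pair with expression at 37 °C, because even a matched comparison can reverse.

If the advantage exceeds the spread between preparations and survives these checks, she can credit the mutation. Until then, she should hold back the claim.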